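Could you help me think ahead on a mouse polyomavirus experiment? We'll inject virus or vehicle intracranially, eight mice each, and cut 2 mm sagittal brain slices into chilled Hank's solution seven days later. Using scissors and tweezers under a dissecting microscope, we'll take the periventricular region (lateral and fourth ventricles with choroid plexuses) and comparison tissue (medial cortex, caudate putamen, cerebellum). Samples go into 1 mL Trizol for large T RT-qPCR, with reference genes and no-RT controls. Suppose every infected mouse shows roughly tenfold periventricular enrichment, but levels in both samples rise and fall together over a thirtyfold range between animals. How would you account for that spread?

A thirtyfold spread is about five PCR cycles, and whatever causes it acts on both samples from a mouse. Could dissection do that? Caudate and cerebellum border the ventricles, so ependyma could be lost or carried across. But losing half the lining costs only about twofold, and transferring it would push the samples in opposite directions. Carryover could supply some comparison signal, making tenfold an underestimate, but it would not create the spread.

Extraction capacity also looks unlikely. One millilitre of Trizol handles roughly 100 mg, so generous comparison samples could approach the limit, but small periventricular pieces should not. Reference genes would reveal and largely correct yield differences.

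Delivery and growth have much more room to vary. Reflux and needle position could plausibly change the dose reaching the cerebrospinal fluid severalfold or more. At roughly two days per cycle, seven days allows three or four rounds, and a twofold difference per round compounds to eight- to sixteenfold.

I would attribute the spread to real differences in infection between mice, probably from effective dose amplified by replication and host response, with a consistent periventricular preference on top. Analyse paired log ratios, and check that reference Cts are steady and no-RT signals negligible.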